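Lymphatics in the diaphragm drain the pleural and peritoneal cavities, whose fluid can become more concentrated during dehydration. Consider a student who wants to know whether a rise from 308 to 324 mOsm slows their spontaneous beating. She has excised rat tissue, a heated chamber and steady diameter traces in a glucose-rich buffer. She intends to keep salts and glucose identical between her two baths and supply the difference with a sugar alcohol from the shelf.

Choose mannitol as the adjustable solute. Sorbitol looks interchangeable with it, but substituting 16.5 to 33 mM for glucose costs these vessels roughly a fifth to a half of their rate within ten minutes, even at unchanged osmolarity. The stronger bath would thus carry more of a depressant, an error that survives normalization.

Before mixing, check the working glucose concentration against about 5 mM and select one that does not suppress beating. To a base containing 16.5 mM glucose, add 16.5 mM mannitol for the control and 33 mM for the challenge, then measure both osmolarities. A lower-glucose base requires separate validation.

Budget about 20 minutes for all contact with mannitol. Confirm this allowance by finding how long vessels in the control keep pace with vessels in an equally osmolar, non-suppressive, glucose-only buffer. Equilibrate in the latter, take a five-minute mannitol baseline, and challenge each specimen once, scoring every minute beside time-matched controls.

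Expect marked slowing that levels off by about ten minutes. Hyperosmotic responses vary between laboratories for unknown reasons, so verify the response locally.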